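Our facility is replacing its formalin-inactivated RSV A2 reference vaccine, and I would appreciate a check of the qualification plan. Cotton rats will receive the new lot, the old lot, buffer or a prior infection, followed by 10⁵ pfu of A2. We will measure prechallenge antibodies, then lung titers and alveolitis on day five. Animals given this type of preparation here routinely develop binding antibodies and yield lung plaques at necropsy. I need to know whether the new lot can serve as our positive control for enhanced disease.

The animals that reveal most about enhanced disease carry both vaccine-induced antibodies and replicating lung virus. They become scarce when a potent prefusion F vector meets its matched strain, because seroconversion then almost guarantees protection, even against a larger inoculum. That is when marginal vaccination and a challenge from the other subgroup are needed.

Your preparation leaves antibody-positive animals with culturable virus, so keep the ordinary A2 challenge.

1. Give both lots at your established dose and schedule, allocating animals at random. Base group sizes on your historical variation in alveolitis.
2. Collect sera, then challenge all groups from the same stock at 10⁵ pfu.
3. On day five, titrate lung virus and fix tissue for blinded scoring. Confirm that antibodies and infection follow their usual pattern.
4. Require significantly more alveolitis with the new lot than with either buffer or prior infection. Use the old lot to confirm that the run worked and to judge whether the effect is of similar size.

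If those criteria are met, adopt the new lot.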